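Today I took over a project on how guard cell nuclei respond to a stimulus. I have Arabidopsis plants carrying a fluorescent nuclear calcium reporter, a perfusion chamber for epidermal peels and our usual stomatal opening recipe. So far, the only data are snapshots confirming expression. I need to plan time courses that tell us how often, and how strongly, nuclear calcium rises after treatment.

Everything depends on the nuclei being quiet beforehand. Leaving peels in opening buffer seems safe, with so little calcium and so much potassium. Yet 20 µM CaCl₂ is enough to provoke repeated nuclear rises. I couldn't reliably tell these from an irregular response, so they would add false peaks. They would also lift my reference fluorescence and make real peaks look smaller. I therefore need separate solutions for opening and recording.

1. I'll open stomata under light for three hours in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15.
2. I'll mount each peel and perfuse it with that mixture minus the CaCl₂, without a chelator. I'll start promptly, since extended withdrawal could weaken the cells' response.
3. I'll take 30 baseline frames, ten seconds apart.
4. I'll add the stimulus in the recording solution and continue for 45 minutes. Bringing calcium back here would amount to a second treatment. If the stimulus needs external calcium, I'll include a control that receives calcium alone.
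5. I'll end with five minutes of 100 mM CaCl₂ to verify the reporter in unresponsive nuclei.
6. I'll compute y = (F − F₀)/F₀, with F₀ averaged over the baseline. A rise and fall of at least 0.5 will count as a peak, provided that clears my noise. I'll also sum (y₁ + y₂)(t₂ − t₁)/2 across successive frames to get the area.

This advice rests on one group's experience with NLS-R-GECO1, and the mechanism and lowest triggering concentration are unknown. Before the real experiment, I'll run full-length recordings with and without calcium, including a switch to vehicle, and confirm that wild type still responds to treatment. If untreated traces wander without calcium, I'll look for carryover or focus drift. Cytoplasmic YC3.6 may not need the omission, so any new reporter, compartment or species gets its own check.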